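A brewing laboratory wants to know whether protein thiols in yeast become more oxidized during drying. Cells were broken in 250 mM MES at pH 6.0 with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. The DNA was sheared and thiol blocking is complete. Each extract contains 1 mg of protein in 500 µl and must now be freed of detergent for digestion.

**1. How should the protein be recovered?**

Put the extract, with its pH untouched, onto 5 mg of drained carboxylate magnetic beads and mix for five minutes. Add 500 µl of absolute ethanol, shake for five minutes and separate magnetically for two. Retain the liquid, then wash the beads five times in 80% ethanol. This procedure is called SP3.

**2. A student predicts that negative beads will repel most of the SDS-coated protein. What does this overlook?**

It overlooks the ethanol, which is thought to weaken SDS binding and drive denatured chains to aggregate on the beads, while concentrated MES screens their charges. A sensible starting estimate is that about 900 µg or more will bind. Neither the mild acidity nor the blocking reagent calls for an adjustment.

**3. How can that estimate be tested for yeast?**

Because it rests on albumin and mammalian material, assay one retained supernatant against matrix-matched standards. The unbound fraction equals concentration times volume, divided by the 1 mg input. Final peptide yield cannot substitute, since later losses can leave only about half despite good capture.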